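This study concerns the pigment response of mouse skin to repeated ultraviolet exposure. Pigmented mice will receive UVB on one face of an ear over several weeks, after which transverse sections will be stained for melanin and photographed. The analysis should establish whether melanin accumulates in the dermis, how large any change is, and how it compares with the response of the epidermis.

All effects will be estimated against unirradiated animals. In C57BL/6J mice, dermal melanin on the face away from the lamp can drop below control levels while the sum of both faces remains close to normal. Using that face as the reference would exaggerate the response. With equal baselines and an unchanged sum, subtraction would double the true gain.

1. We will assign matched mice to UVB or sham irradiation, and stain and threshold their sections together. The shielded opposite ear will be only a secondary control, since systemic treatments can darken it.
2. In each section, we will trace four regions: the epidermis and the dermis on each side of the cartilage.
3. For every region, we will record area fraction and melanin-positive area per millimeter of ear length. Calculations will use the latter, because it adds across faces and is not diluted by thickening.
4. Sections will be averaged within animals. E and S will denote the treated group's exposed and shaded dermal means, and E0 and S0 the means for the same anatomical faces in shams.
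5. We will calculate the exposed change E/E0, the shaded change S/S0 and the total change (E + S)/(E0 + S0). Confidence intervals will come from resampling whole animals within groups.
6. We will repeat these calculations for the epidermis, where the exposed face and the total may rise without any shaded-face decline.
7. We will inspect S/S0 before interpreting any within-ear ratio, because even a baseline-adjusted ratio equals the true fold change multiplied by S0/S.

A net dermal gain will be claimed only if the total increases. Opposite changes with a steady total will be reported as an altered distribution. Should the shams prove unusable, we will report asymmetry alone.

A nonsignificant change in the total will not be taken as proof of conservation, nor will we infer that pigment crossed the cartilage. Support for this pattern comes from one laboratory, so our own shaded-face estimate will determine whether it applies at our strain and dose.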